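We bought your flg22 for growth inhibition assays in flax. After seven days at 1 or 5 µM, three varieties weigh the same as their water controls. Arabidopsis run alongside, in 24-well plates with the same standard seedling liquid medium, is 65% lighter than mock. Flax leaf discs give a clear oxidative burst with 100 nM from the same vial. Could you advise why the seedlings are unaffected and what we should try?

My best bet is that the Arabidopsis setup doesn't suit flax, starting with the medium. Your controls show that the peptide is active and that flax leaves perceive it.

First check for sucrose. Standard seedling medium usually contains 1%, which can mask flg22 growth inhibition in another species even though Arabidopsis responds well in it, possibly because sugar offsets the cost of defence. This isn't established for flax, so compare treatment medium with and without sucrose, keeping everything else the same. Germination plates can still contain it.

Also check how much weight the water controls gain between transfer and harvest. Flax quickly outgrows a 24-well plate, and limited nutrients, space or aeration can hold controls back to the size of treated plants. If they barely double, try 6-well plates or tubes with 3 to 5 mL per seedling and gentle shaking, and compare half- and full-strength MS.

The next possibility is too little exposure. Larger seedlings can break down the peptide faster, and flax soon lifts its cotyledons clear of the liquid. Remove the mucilaginous seed coat, replace the medium and peptide every two days, and wet the cotyledons at each change. To check for peptide loss, put two-day-old medium from treated flax wells on Arabidopsis leaf discs. A much weaker burst than with spent mock medium freshly spiked with flg22 points to depletion. Dilute both about 50-fold so that the response isn't saturated.

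Finally, whole-seedling weight may hide a modest effect, because much of the early gain is water uptake and growth from seed reserves. Transfer just after the radicle emerges, then measure new root growth and weigh roots separately.

For the next run, I would use one variety in the larger volume with 0, 1 and 5 µM flg22, each with and without 1% sucrose, refreshed as above, and at least 12 size-matched seedlings per treatment. Weigh a spare batch on day zero and keep the Arabidopsis control. Choose the medium that gives healthy controls and reproducible inhibition against its own mock, even if the effect is smaller than in Arabidopsis. Going above 5 µM is unlikely to help.

If vigorously growing flax is still unaffected without sucrose, these varieties may simply show little growth inhibition despite perceiving flg22. An oxidative burst dose response would then be the better way to compare them.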